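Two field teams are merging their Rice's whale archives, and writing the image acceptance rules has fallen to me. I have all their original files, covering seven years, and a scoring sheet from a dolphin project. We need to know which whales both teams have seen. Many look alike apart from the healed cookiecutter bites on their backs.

What must an image show me? Mostly it must show pits, whose relief can stand out in a quartering view. The dolphin sheet penalizes exactly that view because it distorts fins, so using it unchanged could hide shared whales.

My rule will be that readable features earn admission, from any direction or range, with or without a fin. I'll grade on focus plus contrast, leaving angle and fin visibility to a separate fin rating. I have no measured angle limit to rely on, so I'll step through some surfacings and note where recognizable pits disappear.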